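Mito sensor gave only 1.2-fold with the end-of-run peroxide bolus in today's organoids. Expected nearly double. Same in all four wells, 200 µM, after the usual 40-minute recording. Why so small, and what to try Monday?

Most likely, too little peroxide reached the mitochondria, though the sensor may already have been oxidized.

1. Check today's traces first. A high or climbing baseline suggests prior oxidation, so reduce illumination. A response confined to the rim suggests poor penetration. Subtract background too, since it compresses fold changes.
2. On Monday, dilute a fresh peroxide stock just before use into buffer without pyruvate or serum, which consume it. Give 200 µM to one well immediately and another after 40 minutes of recording, then raise both to 1 mM. A further rise means underdosing, while a weaker late response implicates the recording conditions.
3. Give a third well 5 mM DTT. A large fall indicates an oxidized baseline.

If responses stay small, free the organoids from their matrix and check your channel settings.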